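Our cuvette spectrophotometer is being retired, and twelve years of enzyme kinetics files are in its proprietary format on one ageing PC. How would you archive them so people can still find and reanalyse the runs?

I'd export everything to CSV, keep the originals alongside, and build one searchable index. Do it before the instrument leaves, because some software won't start without its hardware attached.

First copy the data and have IT image the whole disk, saving any installer, licence key and dongle. Try the image as an offline virtual machine, so that you can still open the originals when the PC dies.

Export raw time and absorbance values at full precision, plus wavelength, temperature and method settings. If there's no batch export, ask the vendor for a converter or script the clicks with AutoHotkey. Failing that, export published and active projects by hand and leave the rest to the virtual machine. Refit a dozen runs from different years to check that the rates match.

Give the index one row per run, with date, operator, enzyme, substrate, original path and notebook reference. Capture timestamps before moving files, since copying can change them. Ask people to add concentrations, buffers and path lengths for the runs that matter, as missing conditions are what usually prevent reanalysis.

Store it all read-only on backed-up institutional storage, with a second copy elsewhere, checksums and a README naming a contact. Keep the PC until a colleague has found and refitted an old run without your help.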